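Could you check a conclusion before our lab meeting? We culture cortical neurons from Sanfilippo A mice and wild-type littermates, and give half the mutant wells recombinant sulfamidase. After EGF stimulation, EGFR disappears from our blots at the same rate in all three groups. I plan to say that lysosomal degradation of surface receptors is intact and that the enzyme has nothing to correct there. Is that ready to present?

Matching curves arise whenever EGFR's own route to the lysosome works. Storage disease neurons can clear EGFR yet retain the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts, and enzyme can correct that hidden defect.

Repeat all three groups in differentiated neurons, since progenitors may look normal. Trigger CAR uptake with recombinant canine adenovirus type 2 fiber knob, blot at 0, 0.5 and 2 hours, and express CAR/actin as a percentage of baseline. Adjust timing until wild-type neurons show clear loss. Evidence for this selectivity is thin and comes from another disease, so let your blots decide. Meanwhile, claim only preserved EGFR degradation.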